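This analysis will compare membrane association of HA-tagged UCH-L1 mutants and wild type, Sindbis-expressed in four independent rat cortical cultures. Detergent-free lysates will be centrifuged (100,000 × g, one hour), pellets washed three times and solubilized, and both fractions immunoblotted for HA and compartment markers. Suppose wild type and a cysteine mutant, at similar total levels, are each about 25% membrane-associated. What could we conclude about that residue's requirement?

Our blot responds to HA-tagged protein that sediments and survives washing, so let's ask what we would see with no membrane binding. Soluble enzyme would stay in the supernatant. Carryover would have to retain a quarter of it through three washes, which is unlikely and would show in the cytosolic marker.

Could the tag or overexpression mislead us? Misfolded protein can pellet, but to hide a real requirement, aggregates would have to replace the mutant's lost binding almost exactly, or dominate both pellets. That is possible, but little here favors it for a normally abundant, soluble enzyme carrying a small tag. Saturating the binding sites would lower the bound percentage, yet a mutant unable to bind would still fall towards background. Saturation could hide a modest affinity change, but hardly a complete loss. Both constructs also share the tag, vector and expression level, and the HA antibody does not see endogenous UCH-L1.

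With clean markers, we can conclude that this cysteine, and hence any lipid modification on it, is not required for the membrane association of expressed UCH-L1 in these neurons. We would leave open a small contribution, and would not treat 25% as a measurement of the native protein.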